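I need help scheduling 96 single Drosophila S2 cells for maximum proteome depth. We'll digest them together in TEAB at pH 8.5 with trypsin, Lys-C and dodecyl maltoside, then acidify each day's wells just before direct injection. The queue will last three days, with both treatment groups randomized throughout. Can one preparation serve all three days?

Instrument drift is the standard concern, but randomization keeps it from favouring either group.

I'm more interested in the time that reactive groups spend unprotected, since they can settle into products that the analysis overlooks. Your cysteines sit at basic pH throughout digestion and waiting. In human cells, such digests can lose their cysteine peptides, probably to disulfides and oxidation, so I suspect even your first day would lack depth.

Add fresh 1 mM dithiothreitol to the master mix, and acidify every well to about pH 2 as soon as digestion ends. Acid holds back reoxidation, which lets you omit alkylation. Store the plate cold and search with unmodified cysteine.

Outcomes vary by laboratory, and neither fly cells nor long waits are established. Pilot wells with and without reductant on days one and three. If cysteine peptides appear and persist, prepare once. If they fade, check the pH and prepare daily batches.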